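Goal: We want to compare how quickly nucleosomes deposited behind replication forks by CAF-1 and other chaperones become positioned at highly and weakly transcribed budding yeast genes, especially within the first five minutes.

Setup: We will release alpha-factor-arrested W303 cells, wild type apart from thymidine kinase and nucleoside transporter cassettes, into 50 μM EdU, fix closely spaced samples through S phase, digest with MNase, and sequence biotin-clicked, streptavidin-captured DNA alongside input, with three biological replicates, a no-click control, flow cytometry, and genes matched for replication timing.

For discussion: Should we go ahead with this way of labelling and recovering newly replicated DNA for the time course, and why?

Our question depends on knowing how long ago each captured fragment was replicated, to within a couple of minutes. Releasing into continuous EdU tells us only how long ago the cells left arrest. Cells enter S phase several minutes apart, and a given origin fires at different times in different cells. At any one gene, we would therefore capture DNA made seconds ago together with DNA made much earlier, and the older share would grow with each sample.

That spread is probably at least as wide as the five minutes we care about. But do we need time since release to be our clock? In the first labelled samples, only cells that have just fired origins contribute, and the distance their reads extend from isolated early origins, divided by fork speed, estimates the age of that DNA. Tracts reaching a few kilobases are only minutes old. Our closely spaced samples and genes matched for replication timing therefore let us compare the two transcription classes in the window we want.

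That clock would be doubtful if EdU stalled forks or provoked the checkpoint, a risk we would take seriously in a mutant already struggling to assemble chromatin. Our strain has CAF-1 and all its other chaperones intact, and it only has to tolerate the label for one S phase, which we are already following by flow cytometry.

We should proceed with 50 μM EdU and streptavidin capture as planned. Very young DNA is a small fraction of each digest, and this method enriches it enough to compare its nucleosome positions with the input.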